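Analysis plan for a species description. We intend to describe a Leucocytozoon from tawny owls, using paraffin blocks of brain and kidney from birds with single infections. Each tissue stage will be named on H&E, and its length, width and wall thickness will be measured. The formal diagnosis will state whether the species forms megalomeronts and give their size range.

Most people would measure every thick-walled structure as a megalomeront, assuming that the knife missed any absent central body. That could put blood vessel dimensions into the diagnosis, because apparent meronts can cluster within a vessel whose wall resembles a capsule. This is known for lSTAL5 in very few tawny owls, mainly from morphology in brain and from one actin-stained kidney cluster.

Before measuring, we will search further levels for the central body, the enlarged host nucleus. We will also stain an adjacent section for smooth muscle actin, using normal vessels as controls, and look for a cellular lining, luminal erythrocytes and branches.

Is this certain to separate them? No. Ruptured megalomeronts can hold blood, and the actin reaction of true megalomeronts remains unsettled, so the findings must agree.

Only structures with a central body in one enlarged cell will enter the megalomeront size range. Those with actin-positive cells in or around the wall, vascular features and no central body will be described as intravascular clusters consistent with meronts. The rest will stay unstaged.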